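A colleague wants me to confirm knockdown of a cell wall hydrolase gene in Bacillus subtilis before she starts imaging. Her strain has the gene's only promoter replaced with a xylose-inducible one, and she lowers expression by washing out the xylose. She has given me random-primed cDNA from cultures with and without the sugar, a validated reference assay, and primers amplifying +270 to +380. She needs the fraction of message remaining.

Does the downstream position matter? It can when antisense RNA pairs with a message, because the paired site may disappear while downstream RNA survives. Reports of that are mixed, and I would check it with primers straddling the targeted region's boundary. Here, though, the promoter is simply turned down. Nothing pairs with the message, and less of the whole transcript is made, so her primers are suitable. I will run the usual controls without reverse transcriptase and report 2^(−ΔΔCt), taking ΔΔCt as target-minus-reference Ct without xylose minus that with xylose.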